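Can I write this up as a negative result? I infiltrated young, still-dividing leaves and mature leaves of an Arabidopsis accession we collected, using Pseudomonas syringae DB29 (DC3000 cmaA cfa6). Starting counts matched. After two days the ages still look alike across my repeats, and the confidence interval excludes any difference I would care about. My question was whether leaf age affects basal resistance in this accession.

**Best answer:** Yes. Equal counts can mislead when they come from wild-type DC3000, whose coronatine probably conceals resistance differences by damping salicylic acid defenses. Your strain's cmaA and cfa6 mutations already prevent coronatine production, so that concern does not apply.

Report the young-minus-mature difference in mean log₁₀ CFU/cm² with its interval, accounting for experiment as a block. Name the strain and say that you detected no meaningful age effect on resistance under your conditions. Labs disagree about these age effects, so plot your existing repeats separately to check that they agree.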